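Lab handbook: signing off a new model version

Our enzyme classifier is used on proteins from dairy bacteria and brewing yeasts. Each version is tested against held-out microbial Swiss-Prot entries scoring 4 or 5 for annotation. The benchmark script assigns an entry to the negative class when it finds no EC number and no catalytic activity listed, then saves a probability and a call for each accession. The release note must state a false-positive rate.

1. Download current names, families, EC numbers, reactions, Gene Ontology terms, qualifiers and cautions for all negatives. The script misses catalysis recorded outside its two fields, so its raw rate can count correct calls as errors.
2. Keep the predictions closed while grading. Rechecking only flagged proteins would bias the comparison.
3. Pick out pseudoenzymes, inhibitors and noncatalytic subunits first, since their names often sound enzymatic.
4. Give every entry a grade. Use "enzyme" for an explicit catalytic annotation and "likely enzyme" for name, family or tentative support. Reserve "nonenzyme" for a recognized noncatalytic function with no catalytic evidence, because silence proves nothing. Mark sparse or contradictory records "uncertain". Read some of each to catch bad rules.
5. List the count, mean probability and fraction flagged per grade. This comparison matters most. Elevated calls in the enzyme grades point toward mislabeling, and calls on nonenzymes point toward model error. Confidence alone cannot separate the two.
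6. Quote three rates, covering all proteins lacking enzyme annotation, supported nonenzymes, and supported nonenzymes plus uncertain entries. The clear cases alone may flatter the model.
7. State that the grades rest on annotations, because assignments made by homology can be wrong in the same way as the classifier.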